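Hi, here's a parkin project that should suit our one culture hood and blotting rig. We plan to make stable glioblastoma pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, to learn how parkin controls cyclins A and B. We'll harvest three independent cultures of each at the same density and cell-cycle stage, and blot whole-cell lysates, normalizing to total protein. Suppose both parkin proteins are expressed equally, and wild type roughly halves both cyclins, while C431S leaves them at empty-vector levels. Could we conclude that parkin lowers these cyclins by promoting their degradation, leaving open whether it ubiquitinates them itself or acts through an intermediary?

The steady-state amount of a protein depends on both its synthesis and its removal. A halving could reflect a doubled degradation rate constant or a halved synthesis rate, so the inference requires something in the design to separate the two.

Several other explanations are already well covered. Cyclins A and B vary strongly through the cell cycle, and parkin could alter proliferation, but the cultures are harvested at the same stage and density. Pools average out integration-site effects, and total-protein normalization avoids relying on a housekeeping protein that parkin might change. Equal expression of the inactive mutant argues against overexpression burden or simple binding. The reduction can therefore reasonably be attributed to parkin's ligase activity.

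However, wild-type and C431S cells differ in the ubiquitination of all parkin's substrates, and in everything downstream of them. Suppose active parkin removes a transcription factor, or dampens a growth signal, that sustains expression of both cyclin genes. Both messages could fall by half, even at a matched cell-cycle stage, and both proteins would follow with unchanged half-lives. C431S would do nothing, giving exactly the proposed blot. This is plausible because the two genes share transcriptional regulators, and reduced translation could give the same result. Allowing for an intermediary does not rescue the claim, since that intermediary might control cyclin production.

A cycloheximide chase in the three stage-matched pools would distinguish these explanations using the same hood and rig. It should be short enough to limit cell-cycle drift, with each cyclin normalized to its own starting level. If degradation explains the whole reduction, half-lives should be roughly halved with wild-type parkin alone.

Without that result, concluding degradation carries a substantial risk of naming the wrong mechanism. The blots would support only that parkin lowers cyclins A and B in a manner dependent on its catalytic activity.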